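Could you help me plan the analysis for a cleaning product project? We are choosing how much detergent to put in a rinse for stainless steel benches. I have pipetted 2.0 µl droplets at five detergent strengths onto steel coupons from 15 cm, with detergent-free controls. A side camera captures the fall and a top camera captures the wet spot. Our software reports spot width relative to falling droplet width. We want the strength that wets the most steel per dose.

Base your choice on the wet area seen by the top camera for each 2.0 µl dose. Detergent droplets may pick up air in the pipette, particularly at higher strengths. That widens them in flight, so your software's ratio could go down while the wetted surface goes up.

1. Outline every spot at the same delay after spreading has stopped. Order the strengths by mean area A, and note what each increase adds.
2. Take the reference diameter from the dose. Dₗ = (6V/π)^(1/3) gives 1.56 mm, so a normalised score is √(4A/π)/1.56, with A in mm².
3. Compare each filmed diameter D₀ with 1.56 mm, and flag excesses beyond the scatter of your controls.
4. Examine flagged droplets for bubbles, and estimate their air fraction as 1 − (Dₗ/D₀)³. If you see none, weigh a batch to confirm the dose.
5. Rank again without bubbly droplets, whose bursting can enlarge a spot.

The evidence for trapped air comes from one surfactant on leaves, so let your images decide whether it affects this rinse. Test spray-bottle application separately.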